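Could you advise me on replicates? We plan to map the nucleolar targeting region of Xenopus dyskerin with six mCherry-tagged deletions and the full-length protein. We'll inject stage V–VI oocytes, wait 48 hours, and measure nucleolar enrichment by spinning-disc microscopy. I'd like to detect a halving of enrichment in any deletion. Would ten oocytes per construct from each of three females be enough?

Before counting females, consider whether you'll have any enrichment to halve. You are supplying fresh protein to an organelle that was completed long beforehand. In that arrangement, the signal depends on there being room for it, and a permanent member of the organelle may be left outside simply because its older copies stay put.

Your full-length dyskerin is in that position. It reaches the oocyte nucleus but doesn't detectably collect in nucleoli, probably because the sites are occupied and turn over slowly. Gar1 and Nhp2, from the same complex, do collect there, but you can't extrapolate from them. Your reference and your deletions would all look unenriched, and no amount of replication would tell you which region matters.

Move the series to embryos, where dyskerin does accumulate. Begin with the full-length fusion alone, alongside fibrillarin as a positive control. Try 100–500 pg of mRNA at the one- or two-cell stage, titrate to the lowest clearly visible dose, and image after gastrulation, about a day later. Calculate the background-subtracted ratio of nucleolar to nucleoplasmic intensity in unwashed nuclei. Once that is clearly above one, use its variation between embryos and clutches to choose your sample size, and then inject the deletions.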